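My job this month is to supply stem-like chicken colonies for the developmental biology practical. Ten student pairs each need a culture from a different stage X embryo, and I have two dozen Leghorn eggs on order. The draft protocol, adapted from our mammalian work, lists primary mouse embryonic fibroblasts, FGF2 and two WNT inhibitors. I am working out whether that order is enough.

The answer depends mostly on what the cells sit on. Primary fibroblasts let most chicken blastoderm cells differentiate in this medium, so two dozen eggs might supply only two or three pairs. On the STO mouse line, most embryos should give colonies. I will rewrite the protocol around mitomycin-inactivated STO, keeping IWR-1 and XAV-939 together and FGF2 at 4 ng/mL. This has not been widely replicated, so I will rehearse with a few extra eggs. The cultures fade within several passages, which means starting them shortly before class.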